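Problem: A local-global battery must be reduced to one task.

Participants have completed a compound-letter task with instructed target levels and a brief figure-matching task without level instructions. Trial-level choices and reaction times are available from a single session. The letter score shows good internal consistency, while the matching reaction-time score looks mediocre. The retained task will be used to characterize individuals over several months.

A score repeats well only if it is measured precisely and the thing it measures stays put. Approximately, retest r = stability × √(reliability₁ × reliability₂). Internal consistency leaves stability unknown, so keeping the more consistent task can mean keeping the less repeatable one.

1. Start from the instructions, which matter most. Expect directed tasks to retest around 0.3-0.4, probably because temporary states shape a whole session. Undirected matching may reach 0.6-0.7, even for reaction times. Provisionally keep matching.

2. Do not treat its low split-half as an upper limit. With 32 trials, each half has at most eight responses per median. In a modest sample, even the corrected estimate is very uncertain.

3. Interleave about 32 free-choice trials with 32 that have one correct match. Average the free choices, coding global as +1 and local as −1. For single-match trials, subtract median correct global time from median correct local time. Avoid accuracy differences and free-choice latencies, which repeat poorly at this length.

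4. Screen the letter task for accuracy below 0.6 in any level-by-congruence cell. Those participants may have answered the wrong level.

5. Collect a second session. Convert each session's split-half h to reliability with 2h/(1+h), and solve the opening equation for stability. Bootstrap participants for intervals on both split-half and retest correlations.

6. Read the pattern. High split-half with low retest suggests state effects that a longer task cannot cure. Retest that equals or exceeds a low split-half suggests an undersampled trait, so add trials before discarding it.

7. Correlate the scores within a session. Matching reaction-time bias should track preference but may be nearly unrelated to letter bias, so the tasks cannot substitute for each other.

Directed-task instability is well supported. The matching reaction-time forecast rests on little evidence, and the reason for the contrast is unknown, so let your second session confirm the choice.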